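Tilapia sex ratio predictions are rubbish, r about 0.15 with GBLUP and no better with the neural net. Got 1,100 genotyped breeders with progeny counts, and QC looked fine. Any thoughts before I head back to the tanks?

My best bet is that the phenotype is the problem, with major sex loci and rearing conditions muddying it further. I'd drop the neural net, since 1,100 records is probably far too few for it. I'd check these in order:

1. The ratios may be noisy or credited to the wrong parent. With 20 fry sexed, sampling alone gives a standard error of about 11 percentage points, and each ratio reflects both parents. Fit male and female counts per spawn in a binomial mixed model with sire, dam, batch and spawn effects.

2. Major sex loci may be getting lost among the other markers. In Nile tilapia, look at LG23 (amhY) and LG1, plus LG3 if there is blue tilapia ancestry. Run a GWAS on the breeders' own sex, then on progeny ratio separately for sires and dams, and fit strong hits as fixed effects. Check that QC didn't discard these markers, since sex linkage can fail Hardy-Weinberg filters. If a few regions dominate, also try a tuned random forest or Bayesian variable selection. GBLUP shrinks all markers alike, whereas a forest can concentrate on large loci, even with records as few and noisy as yours. The gain is uncertain for sex ratio and probably modest, so compare on the same held-out families, choosing hits within the training folds.

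3. Rearing may be overriding genotype. Temperatures above roughly 32 to 34°C around 10 to 30 days after fertilisation can masculinise fry. Fit early temperature and tank, exclude hormone-treated batches, and flag any with heavy losses or grading before sexing.

The quickest way to separate these is to plot proportion male against number sexed, coloured by batch. Scatter within binomial limits means there is little to predict. Sires clustering near 0, 50 and 100% male suggest XX, XY and YY fish, while whole batches shifting points to rearing. Then see whether repeat spawns from the same pair agree, because poor repeatability caps any model.

If it's still weak after refitting, progeny test your best sires on two or three dams each, sexing about 100 fry per spawn at a steady 27 to 28°C.

While you're at the tanks, put loggers in the fry units and fin clip both sexes from the most skewed families, so you can check for sex reversal later.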